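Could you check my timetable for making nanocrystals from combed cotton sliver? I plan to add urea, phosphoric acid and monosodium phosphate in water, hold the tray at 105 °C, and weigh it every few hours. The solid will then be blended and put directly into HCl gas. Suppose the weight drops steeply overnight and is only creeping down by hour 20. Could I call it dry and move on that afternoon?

A weight curve like that comes from two overlapping processes. Water evaporates early, while urea decomposes slowly, and the tray goes on losing mass for two days or longer. The end of the steep drop therefore does not mark the end of the cure.

Moving on then could cost you the sliver. Unwashed cotton from a shortened cure blackens practically on contact with HCl gas at room temperature, and the change is permanent. After 72 hours at 105 °C, it does not. Even a flat weight is not established as a safe signal to stop, so go by the clock.

Make up the mixture with 0.5 mol phosphoric acid, 0.5 mol monosodium phosphate and 4.7 mol urea per mole of anhydroglucose units. Heat it for the whole three days with the fumes vented, and expect a faintly brown top over colorless material. Blend it, let it regain ambient moisture (about 6.5 wt% overall works), and give it four hours in 1.1 bar HCl at room temperature. Log the weights if you like, but take the tray out at hour 72.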